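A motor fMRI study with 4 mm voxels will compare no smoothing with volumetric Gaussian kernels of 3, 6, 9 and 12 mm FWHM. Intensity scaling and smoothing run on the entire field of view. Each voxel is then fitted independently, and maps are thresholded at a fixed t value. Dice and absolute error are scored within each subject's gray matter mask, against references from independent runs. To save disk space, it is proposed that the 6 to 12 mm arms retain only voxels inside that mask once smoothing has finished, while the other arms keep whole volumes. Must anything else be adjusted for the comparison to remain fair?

What matters is whether a discarded voxel could still have influenced a scored one. Signal from white matter, CSF and outside the brain first contributes during intensity scaling, which uses the whole field of view in every arm. It contributes again during smoothing, when the kernel carries it into gray matter and carries some gray matter signal out. With a 12 mm kernel that exchange is substantial, and masking beforehand would change the values along the cortical boundary. Here, though, the exchange is complete before anything is removed, so each retained time series is identical to the one in the full volume.

Those time series then go into the model. Because each voxel is fitted independently, its effect estimate, residual variance and t value depend only on its own data and the design. Spatial pooling of variance or autocorrelation estimates would provide a way for missing neighbours to matter, but that isn't the fit described.

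Thresholding is the next place the arms could diverge. A false discovery rate cutoff depends on which voxels are tested, random field correction depends on search volume and estimated smoothness, and a cluster can lose extent when it is trimmed. A fixed t value has none of these dependencies, so the same gray matter voxels pass either way.

That leaves the scores. The unsmoothed and 3 mm arms will still hold activation outside gray matter, which could count against them if whole volumes were scored. Since Dice and absolute error are both computed within the subject's mask, those voxels enter neither measure, and the independent references are compared over the same set of locations. Activation that a wide kernel spreads beyond the mask goes unscored too, but it would do so whether or not it was saved. The only cost is that a later analysis outside this mask would require regenerating the larger-kernel data.

Nothing else needs adjusting. Store the 6 to 12 mm arms masked as proposed, and the scores will be the same as with whole volumes.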